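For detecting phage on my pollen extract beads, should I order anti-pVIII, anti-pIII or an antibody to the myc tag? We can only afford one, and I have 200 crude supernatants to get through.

Order anti-pVIII. Each virion carries roughly 2,700 copies of pVIII (fewer in shorter phagemid particles), so it gives much the strongest signal and works well with crude supernatants. There are at most about five copies of pIII, and in a typical phagemid system most particles carry no myc-tagged fusion at all. Anti-myc would be the better buy only if you were screening soluble fragments, while anti-pIII is mainly useful for checking display on a western blot.

Get a directly conjugated monoclonal unless you already have a suitable secondary. For flow, choose a far-red dye such as Alexa 647, because pollen components can fluoresce in the green. For a plate reader, choose HRP, and test the beads with substrate alone for plant peroxidase activity. Many products are simply called anti-M13, so check the target on the datasheet.

Your 200 supernatants will fit on three plates with controls, and I'd run them like this:

1. Titrate the antibody on a few wells first, trying about 0.5 to 5 µg/mL for flow or around 1:5,000 for HRP, so that the vial lasts.
2. Block the beads for an hour in PBS with 2% BSA. Spin the cultures and dilute the supernatants with an equal volume of the same blocker.
3. Incubate beads and phage for an hour with shaking, then either wash three times in PBS with 0.05% Tween 20 or, for flow, add the antibody straight in at about 1 µg/mL. Leaving the phage in can make background lower and less dependent on titre, probably because they soak up excess antibody. The benefit may not hold with your reagents, so first try both ways on irrelevant phage dilutions spanning your expected titres. Choose the flatter background, checking that a known binder stays bright if you have one.
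4. Stain for 45 minutes, wash three times and read, including irrelevant phage and no-phage wells on every plate.
5. Retest anything above about three times the irrelevant control on both pollen and BSA beads, at 1:10 and 1:100 as well as the original dilution.

Don't shortlist only the brightest wells, because the signal reflects phage yield and display level as well as affinity. Sequence the moderate, specific binders too.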